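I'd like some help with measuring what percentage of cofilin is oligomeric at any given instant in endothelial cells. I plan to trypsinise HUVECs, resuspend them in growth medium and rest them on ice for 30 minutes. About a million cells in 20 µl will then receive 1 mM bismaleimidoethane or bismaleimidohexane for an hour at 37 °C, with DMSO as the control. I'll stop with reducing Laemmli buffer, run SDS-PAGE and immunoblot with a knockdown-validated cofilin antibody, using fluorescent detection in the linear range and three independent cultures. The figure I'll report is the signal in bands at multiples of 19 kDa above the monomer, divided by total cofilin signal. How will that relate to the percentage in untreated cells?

Cross-linking followed by SDS-PAGE works best for stable assemblies, whose subunits keep the same partners throughout the reaction. Only then can the linked fraction approximate the fraction assembled beforehand. Cofilin exchanges among free, actin-bound and self-associated states on timescales far shorter than an hour. Each irreversible link removes an oligomer from that exchange, and the remaining monomers form more. The blot therefore accumulates an hour of capture, and a small standing pool could become a large band. Conversely, hydrolysis, glutathione and unsuitably placed cysteines leave real complexes unlinked. Either error could be severalfold, and nothing makes them cancel.

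The maleimides might also create oligomers from unassociated molecules. However, spacers of roughly 8 and 13 Å require closely apposed cysteines, and a randomly colliding, singly reacted cofilin is far more likely to meet glutathione or another protein than a second cofilin. A discrete ladder with both reagents would probably reflect real proximity, although that can include neighbours on an actin filament.

The cells have also changed before the reaction starts. Detachment, chilling and rewarming remodel actin and alter cofilin phosphorylation, and millimolar maleimide progressively disables thiol-dependent enzymes, including the cofilin phosphatase slingshot. The DMSO lane cannot reveal the effect on oligomers, because non-covalent complexes dissociate in SDS.

The reported figure will thus have no fixed relationship to the instantaneous percentage in untreated cells. It will probably overestimate it through cumulative trapping, but it is not a secure upper bound. It should be labelled as the percentage of cofilin recovered in cross-linked species under these conditions. Treating adherent cells for seconds to minutes, with a rapid thiol quench, would show how strongly the yield depends on time. An instantaneous estimate needs a live-cell method, such as calibrated fluorescence brightness analysis or FRET with functional tagged cofilin near native abundance.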